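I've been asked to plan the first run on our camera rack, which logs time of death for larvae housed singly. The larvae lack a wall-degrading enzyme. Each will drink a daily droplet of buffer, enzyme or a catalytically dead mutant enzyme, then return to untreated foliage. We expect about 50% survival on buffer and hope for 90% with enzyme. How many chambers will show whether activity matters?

My first instinct is to put the mutant at 50%, but it is still digestible protein. These larvae get little out of intact leaf cells, so even a droplet could be a meaningful meal. Comparing its mass with the foliage's total protein would mislead me.

I'll provisionally put the mutant at 70% and add albumin droplets carrying an identical protein mass.

For survival proportions p₁ and p₂, 80% power and two-sided α = 0.05, each arm needs about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² larvae. That comes to roughly 60 for 70% against 90%, and 90 for 50% against 70%. I'll reserve about 360 chambers, and recalculate with the mutant at 60% and 80% before committing. Single housing spares me a cage correction.

After confirming that only the normal enzyme is active, I'll fit a Cox model. Normal versus mutant gives the catalytic benefit, and albumin versus buffer gives the feeding benefit. Should the mutant beat albumin, I'll suspect leftover activity or contaminants.

I have no direct evidence for droplets, so one pilot tray should test that 70%.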